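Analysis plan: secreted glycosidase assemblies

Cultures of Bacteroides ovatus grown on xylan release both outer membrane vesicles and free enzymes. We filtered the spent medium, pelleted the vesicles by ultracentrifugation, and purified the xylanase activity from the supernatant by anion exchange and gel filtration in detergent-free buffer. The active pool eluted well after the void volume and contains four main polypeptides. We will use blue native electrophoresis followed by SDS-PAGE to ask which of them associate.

The pool will be loaded with ordinary preparation. Extra treatment becomes relevant when vesicles themselves are dissolved in detergent, because their lipid remains in the clarified extract and may smear the gel. In that case, diluting in 0.5% dodecyl maltoside and reconcentrating over a 100 kDa membrane can reveal hidden complexes. Our proteins were purified from the soluble fraction, and no membranes were dissolved into it. That treatment would have no bulk lipid to remove and could lose small enzymes through the filter.

1. We will measure the protein concentration and keep the pool on ice. If its salt concentration is high, we will exchange it into low-salt native sample buffer.
2. We will spin the sample briefly in the cold to remove aggregates and reserve some for a direct SDS-PAGE reference lane.
3. We will add glycerol to about 5% and load duplicate lanes of a native gradient gel beside soluble mass standards. Samples will not be heated.
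4. We will run the gel cold, with Coomassie G-250 in the cathode buffer.
5. We will stain one lane. The other will be excised, equilibrated in SDS buffer with reducing agent, and laid across a denaturing gel.
6. After running and staining that gel, we will record which spots fall on the same vertical line and identify them by mass spectrometry.
7. We will estimate each native mass from the standards and compare it with the summed subunit masses, treating any stoichiometry as provisional.
8. We will repeat the analysis with an independent culture.

Polypeptides that align reproducibly will be reported as candidate partners. Since unrelated proteins can migrate together by chance, an association will be considered established only after an independent test, such as a pull-down.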